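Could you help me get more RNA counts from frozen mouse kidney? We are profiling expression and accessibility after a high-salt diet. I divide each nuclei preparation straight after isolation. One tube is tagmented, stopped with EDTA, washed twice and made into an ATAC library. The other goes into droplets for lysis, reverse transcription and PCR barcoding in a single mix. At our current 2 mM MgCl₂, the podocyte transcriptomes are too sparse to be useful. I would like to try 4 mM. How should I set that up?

Go ahead with an ordinary magnesium titration, and choose the winner on RNA quality.

Extra magnesium needs more care when the nuclei entering the droplets have already been tagmented. Tn5 and free adapters can apparently persist through EDTA and washing, so conditions that favor RNA also raise ATAC background. That situation calls for decoy DNA and an adapter-blocking oligonucleotide. You divide your nuclei before tagmentation, however. Your droplets contain no Tn5 or Tn5 adapters, and your ATAC material never meets the RT mix, so those additives would have nothing to suppress.

1. Prepare one batch of kidney nuclei with RNase inhibitor and keep it cold. Divide it as usual, and process the ATAC tube by your existing protocol.
2. Split the RNA portion among mixes giving 2, 3 and 4 mM MgCl₂. Calculate these as final droplet concentrations, allowing for dilution by the other aqueous streams.
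3. Hold nuclei loading, enzymes, primers, incubation time and cycle number constant. Keep the nucleotides constant too, because they bind magnesium.
4. Encapsulate and run your normal program. Confirm that the emulsions survive cycling, then inspect the cDNA size profiles for primer dimers and other short products.
5. Sequence the libraries and downsample them to equal reads per nucleus, so that a more deeply sequenced condition does not win by default.
6. Compare UMIs and genes per nucleus within each cell type, paying particular attention to podocytes. Check the mapping rate and the background in empty droplets as well.
7. Repeat the best condition on an independent preparation, and then use it for both diet groups.

If 4 mM gives the richest libraries without more nonspecific product, adopt it. Your accessibility workflow needs no adjustment.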